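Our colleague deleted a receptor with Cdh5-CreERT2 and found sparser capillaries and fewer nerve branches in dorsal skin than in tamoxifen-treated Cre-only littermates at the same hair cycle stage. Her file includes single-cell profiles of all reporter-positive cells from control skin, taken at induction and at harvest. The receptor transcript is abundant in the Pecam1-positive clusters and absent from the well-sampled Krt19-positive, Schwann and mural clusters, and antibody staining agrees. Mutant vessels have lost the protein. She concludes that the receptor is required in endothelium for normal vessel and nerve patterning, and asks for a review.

Her conclusion is sound. A nerve phenotype from this driver becomes ambiguous when the deleted gene is also expressed in other cells that the driver recombines. The chief candidate in skin is the perineurium, the Krt19-positive sheath around nerve bundles, which expresses VE-cadherin and can influence branching. Had the receptor been present there, she would have needed a driver that separates sheath from vessel.

Her profiles, however, cover all reporter-positive cells, and they place the receptor in endothelium alone at both ends of the experiment. Protein staining agrees, so the absence is unlikely to be a sequencing dropout. Perineurial, Schwann and mural cells may recombine the allele, but they have no receptor to lose.

She should go ahead with the usual analysis, comparing capillary density and nerve branching between genotypes with the mouse as the unit, and report an endothelial requirement. Her controls already account for Cre, tamoxifen and hair cycle stage, and she has confirmed loss of the protein in vessels. No additional cross is needed.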